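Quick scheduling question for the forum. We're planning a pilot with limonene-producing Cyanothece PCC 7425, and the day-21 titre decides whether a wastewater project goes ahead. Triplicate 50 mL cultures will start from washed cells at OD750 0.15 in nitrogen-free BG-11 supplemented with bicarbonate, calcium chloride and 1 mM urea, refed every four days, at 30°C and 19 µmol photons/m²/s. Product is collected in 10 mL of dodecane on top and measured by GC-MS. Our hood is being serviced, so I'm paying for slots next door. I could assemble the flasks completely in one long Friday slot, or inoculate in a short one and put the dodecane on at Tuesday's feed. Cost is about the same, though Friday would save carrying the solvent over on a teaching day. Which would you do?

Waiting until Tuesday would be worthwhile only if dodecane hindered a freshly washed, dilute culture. How much would each choice cost if it proved wrong? An unnecessary delay loses the limonene that escapes during four of the 21 days, when there are fewest cells to make it. A harmful early overlay reduces the biomass on which the rest of the run depends, and could sink the project through an artefact of collection. The first loss is limited, while the second could be large.

That comparison does not say whether harm is likely. Dodecane is usually well tolerated, and nothing in the recipe predicts an exception. Only experiment shows, on limited evidence from this strain, that, on urea, an overlay applied at low density reduces both growth and total limonene, although it is nearly harmless on nitrate. About three days of growth beforehand eases the inhibition enough to outweigh the uncollected product. The mechanism and the best delay remain unsettled, but four days is close to the interval known to help.

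The better plan is to inoculate in the short Friday slot, add the 10 mL of dodecane at Tuesday's feed, and leave it on until day 21. One extra flask kept without solvent would show, through its OD750, whether the later overlay still restrains growth before a low titre is blamed on urea.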